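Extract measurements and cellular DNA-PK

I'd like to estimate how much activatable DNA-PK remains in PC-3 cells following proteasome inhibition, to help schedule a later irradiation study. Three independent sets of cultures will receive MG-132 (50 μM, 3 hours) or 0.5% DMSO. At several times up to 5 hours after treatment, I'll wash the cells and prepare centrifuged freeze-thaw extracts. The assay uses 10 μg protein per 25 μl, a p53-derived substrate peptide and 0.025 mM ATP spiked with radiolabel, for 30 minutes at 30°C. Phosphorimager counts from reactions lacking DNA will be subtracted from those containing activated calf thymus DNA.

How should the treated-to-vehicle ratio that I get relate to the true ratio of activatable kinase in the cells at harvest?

Let's start with what the phosphorimager sees: labelled phosphate transferred to peptide. Other kinases contribute, but subtracting the no-DNA reaction removes most of that, and DNA-PK should dominate what remains. If there were no activatable enzyme, the paired reactions would match. If MG-132 did nothing, we'd get a ratio near one.

Could carried-over drug fake a loss? MG-132 is a peptide aldehyde that attacks protease active sites, with no obvious reason to inhibit this kinase. Washing and dilution should also leave roughly micromolar concentrations or less, so it would have to be an unexpectedly potent inhibitor. That is unlikely.

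Could treatment hide activity in the blank? Apoptotic DNA fragments could survive centrifugation and activate the kinase without added DNA, making us subtract real signal. But that needs substantial fragmentation, and we're harvesting fairly apoptosis-resistant cells within about eight hours of first exposure. We'd also see it as rising no-DNA counts in treated samples.

Finally, crude extracts consume ATP, and 25 μM is a small supply. Shared losses largely cancel in a ratio, although severe depletion could compress differences. Seeing roughly half the signal from half the extract would confirm that we're in the proportional range.

So we should expect the measured ratio to track the true ratio reasonably well, without a substantial bias in either direction. It reports extractable, DNA-activatable kinase per unit protein at each harvest, which is a suitable guide for scheduling irradiation, though it doesn't measure repair in intact cells.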